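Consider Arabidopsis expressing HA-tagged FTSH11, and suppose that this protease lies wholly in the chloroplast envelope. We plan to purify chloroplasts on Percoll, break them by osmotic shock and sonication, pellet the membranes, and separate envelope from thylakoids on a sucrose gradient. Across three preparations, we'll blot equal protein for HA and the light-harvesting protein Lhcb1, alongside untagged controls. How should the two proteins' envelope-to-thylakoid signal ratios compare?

Sucrose-gradient separation of chloroplast membranes was developed largely on spinach and pea. It relies on intact starting chloroplasts and on the lipid-rich envelope being less dense than the protein-rich thylakoids. Arabidopsis gives lower yields, but it has the same density difference, and Percoll selects chloroplasts that retain their envelopes.

The main concern is that sonication produces small thylakoid fragments that could contaminate the envelope band. Because thylakoid protein is far more plentiful, slight carryover could give a visible Lhcb1 signal there. At equal protein loading, however, the Lhcb1 ratio would approach one only if the envelope fraction consisted almost entirely of thylakoid material. That is unlikely, since the fragments largely retain their higher density, and it would be evident as a strongly green band. Conversely, some envelope will sediment with the thylakoids, but its HA signal will be heavily diluted by thylakoid protein.

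The envelope-to-thylakoid ratio should therefore be well above one for HA-tagged FTSH11 and well below one for Lhcb1 in all three preparations. Faint signals in the opposite fractions would be consistent with ordinary cross-contamination. Untagged controls should show the same Lhcb1 distribution and no specific HA band.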